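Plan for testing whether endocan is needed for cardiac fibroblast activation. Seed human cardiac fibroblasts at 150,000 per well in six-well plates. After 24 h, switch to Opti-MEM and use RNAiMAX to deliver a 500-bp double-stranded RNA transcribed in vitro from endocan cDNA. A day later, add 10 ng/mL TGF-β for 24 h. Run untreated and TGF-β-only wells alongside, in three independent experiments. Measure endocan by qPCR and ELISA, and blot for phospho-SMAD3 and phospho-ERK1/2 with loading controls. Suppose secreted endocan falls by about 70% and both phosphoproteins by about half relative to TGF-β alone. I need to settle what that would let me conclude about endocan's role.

The length of your RNA matters most here. Human fibroblasts treat duplexes longer than about 30 bp as viral. A 500-bp duplex activates PKR, OAS/RNase L and MDA5, and any 5′ triphosphates left from transcription engage RIG-I. Roughly, 100 ng is 2 × 10¹¹ molecules, or a million per cell. Even 1% reaching the cytosol gives 10,000 copies, ample to trigger these sensors. Translation arrest and RNA degradation begin within hours, well before you add TGF-β, while Dicer processes long duplexes inefficiently in these cells.

That response could lower endocan mRNA and secretion, deplete short-lived TGF-β receptors and kill cells, easily accounting for changes of 50–70%. Stable loading-control proteins could still look normal. RNAiMAX alone usually has much smaller effects, so a lipid-only control would give false reassurance.

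You could therefore conclude only that this transfection reduces endocan and signalling, most likely through an antiviral response, and not that endocan is required. Repeat with two independent 21-nucleotide siRNAs at about 10 nM against a non-targeting siRNA, check IFIT1 and viability, and attempt rescue with endocan. Add α-SMA or collagen I to measure activation itself.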